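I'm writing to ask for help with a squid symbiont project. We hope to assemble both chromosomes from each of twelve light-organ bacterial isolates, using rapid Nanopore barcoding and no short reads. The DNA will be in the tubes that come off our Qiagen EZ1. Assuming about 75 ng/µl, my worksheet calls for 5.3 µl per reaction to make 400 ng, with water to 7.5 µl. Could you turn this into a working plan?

Change the 5.3 µl on your worksheet to 2 µl. Larger volumes of EZ1 eluate inhibit rapid library preparation, so reaching for 400 ng works against you. That limit rests on experience at the bench, not on a documented comparison.

You will be loading about 150 ng. In one Salmonella strain, on SQK-RBK004 and R9.4.1 chemistry, about 125 ng of unpurified DNA can close the chromosome. Your symbionts lie outside that evidence, so use the figure as a starting value.

Begin by measuring each extract on the Qubit. Set aside any whose 2 µl would hold well under 125 ng, clean those with 1× AMPure beads and elute in 20 µl of water. Once requantified, they can go in at up to 400 ng in 7.5 µl. Plan on a 48-hour run for the twelve barcodes, followed by Flye, with Canu as a second attempt on open chromosomes.

For extracts near your expected 75 ng/µl, skip the cleanup and barcode 2 µl mixed with 5.5 µl of water.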